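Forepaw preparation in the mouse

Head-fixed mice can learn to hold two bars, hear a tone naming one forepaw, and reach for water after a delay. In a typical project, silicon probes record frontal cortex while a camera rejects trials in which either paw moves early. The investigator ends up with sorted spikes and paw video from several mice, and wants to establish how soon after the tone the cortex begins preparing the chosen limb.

Try to predict the instructed paw from each mouse's video before assigning any latency to preparation. Rejecting trials only caps the size of movements. Even a 1–2% image threshold can admit a consistent flick of one paw, whose command or sensory feedback may be the earliest tuning recorded.

1. From accepted trials, extract luminance and centroid position for each paw throughout the tone and delay.
2. Subtract reference values taken before the tone, since a later reference can conceal an early flick.
3. Fit a linear discriminant classifier within each mouse, score it on held-out trials, and repeat with shuffled labels to establish chance.
4. Plot each paw's traces beside that mouse's neural tuning to compare their timing.
5. Ask whether the early tuning is present in mice whose motion decodes at chance.

Base the latency on those mice, and report tuning in the others as possibly movement-related. Evidence that such movements explain early tuning is limited and correlational, so let your own comparison guide the interpretation. Pressing a bar without moving escapes the camera and calls for electromyography.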